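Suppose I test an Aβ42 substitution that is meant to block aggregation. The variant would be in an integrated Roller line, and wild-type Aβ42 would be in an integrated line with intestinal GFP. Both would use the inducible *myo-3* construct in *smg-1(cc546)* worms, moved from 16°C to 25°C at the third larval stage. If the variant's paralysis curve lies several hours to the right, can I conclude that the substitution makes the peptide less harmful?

Each curve comes from a strain with its own history. The Aβ construct is injected with a marker, the DNA forms a multicopy array, and that array is integrated somewhere in the genome. Your curves would thus reflect marker, copy number and insertion site along with the substitution.

Even with identical Aβ constructs, *rol-6* strains paralyze later than intestinal GFP strains. This is a matter of experience more than systematic testing, and the reason is still open. A rightward shift in your design could therefore appear with a useless substitution.

First, put variant and wild type under the same marker. If the variant line is still to be made, give it P*mtl-2*::GFP. Assay the two together repeatedly and see whether the shift persists.

Second, immunoblot them 24 hours into induction, with 20 μg per lane. Use 6E10, provided that your substitution leaves its epitope intact. Quantify the whole lane against total protein, since altered aggregation can move signal between bands. If the totals differ, choose other integrants.

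Third, check that the variant is also slower in an independent pair of Roller lines.

Where all this requires rebuilding, begin by scoring and blotting existing wild-type Aβ42 strains with each marker. If timing and Aβ both agree, the marker is probably unimportant in those strains and you can continue with them. If timing follows Aβ levels, match expression and marker. If Rollers are late at equal levels, make the matched control.

Is matching certain to solve the problem? No. The lag might come from particular arrays inducing slowly, which a shared marker wouldn't fix and a single blot could miss. That is why the independent pair is valuable. Make the variant with GFP, and call it less harmful when the delay holds at similar Aβ levels in both pairs.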